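A microbiologist would naturally expect gut bacteria to do best in liquid from their own feces. Yet in that diluted liquid, mouse bacteria show almost no labelling of new DNA, probably for lack of nourishment. Adding an equal volume of broth restores it. Realistic-looking conditions can withhold what a process needs.

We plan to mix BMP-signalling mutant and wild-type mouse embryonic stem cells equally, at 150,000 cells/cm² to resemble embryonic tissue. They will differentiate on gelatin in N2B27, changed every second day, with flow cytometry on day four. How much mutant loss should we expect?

This design also favours realism over provisioning, which risks starving the process being measured.

| Bacteria | Stem cells |
|---|---|
| Diluted fecal liquid | Medium spent by many cells |
| Little labelling | Little elimination |
| "They aren't replicating" | "The mutant escapes competition" |

Expect loss to be weak, for a reason peculiar to these cells. Proline represses ATF4, the stress factor that keeps losers alive, and crowding probably exhausts proline. The remedy differs too, because excess proline kills even wild-type cells.

Seed near 20,000 cells/cm² instead, and supply fresh medium with 0.2 mM proline daily. Not every laboratory finds this trend, so run both densities with matched monocultures. Where competition is working, day-three mutant ATF4 should be high alone and low in coculture.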